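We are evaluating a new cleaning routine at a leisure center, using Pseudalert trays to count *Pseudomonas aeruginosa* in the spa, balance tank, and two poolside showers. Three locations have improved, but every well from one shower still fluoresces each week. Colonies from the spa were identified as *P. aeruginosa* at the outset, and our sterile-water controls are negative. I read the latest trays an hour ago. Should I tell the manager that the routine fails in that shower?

Hold the trays and confirm positive wells from all four locations before advising the manager. Fluorescence indicates enzyme activity, so another organism living in that shower could fill its trays weekly even though the spa's positives are real. Sterile controls cannot exclude this, and only testing will show whether it applies here.

Under BSL-2 containment, sample randomly picked large and small positive wells from each tray for *P. aeruginosa*-specific PCR. If all n confirm, 0.05^(1/n) gives the one-sided 95% lower limit on the share that are true, about 74% for ten wells. You can then report the most probable number with the number checked.

If any fail, either test the other positives and look up a new value from confirmed wells, or mark the tray unquantifiable. A percentage discount will not work, because the scale is nonlinear and your full trays have no upper estimate.

Treat past readings as presumptive, and resample with parallel plates and qPCR. Judge the cleaning from confirmed counts, remembering that false wells would not prove the shower clean.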